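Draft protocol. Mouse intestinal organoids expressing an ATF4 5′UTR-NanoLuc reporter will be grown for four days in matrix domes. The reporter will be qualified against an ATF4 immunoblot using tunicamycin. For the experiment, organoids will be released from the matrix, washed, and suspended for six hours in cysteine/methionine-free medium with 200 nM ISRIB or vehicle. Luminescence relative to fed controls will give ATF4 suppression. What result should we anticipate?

Comments. Poor drug penetration through the matrix needn't concern us, because the organoids are released before treatment.

The weak link is the switch of stimulus between qualification and use. A sensor that cells must manufacture can be affected by the very treatment it is meant to report on, so its earlier accuracy may not transfer. Here, organoids must build NanoLuc while short of two amino acids, which the tunicamycin test never asks of them.

I suspect that luminescence will exaggerate suppression. In HEK293T cells starved this way, ISRIB can wholly prevent the weak induction of an ATF4 luciferase reporter yet only partly lower endogenous ATF4, despite their agreement under ER stress. Limited synthesis is just one proposed cause, and whether organoids behave likewise needs checking. Please amend the protocol as follows.

1. Prepare fed, starved and tunicamycin-treated organoids, each with vehicle or ISRIB.
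2. Sample every condition at six hours for both luminescence and an ATF4 immunoblot.
3. Examine fold induction before normalizing, and distrust any inhibition estimate whose underlying rise is close to replicate noise.
4. For each readout, calculate (S − I)/(S − U), with S stressed, I stressed plus ISRIB, and U unstressed.
5. Report both values, and judge ATF4 by the immunoblot. If the tunicamycin response is blocked but the starved band remains above the fed level, record incomplete inhibition by an active compound.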